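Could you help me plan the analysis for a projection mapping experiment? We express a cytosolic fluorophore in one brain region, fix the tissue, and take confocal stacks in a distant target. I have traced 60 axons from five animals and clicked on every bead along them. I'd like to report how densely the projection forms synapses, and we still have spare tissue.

Your label is cytosolic, so each click marks extra axonal volume, which may or may not contain a synapse. Contacts on unswollen stretches received no click at all. You cannot count on these errors cancelling.

1. Divide beads by traced length and call the result raw varicosity density.
2. If the spare tissue is suitable for electron microscopy (EM), image its axons and labelled vessels with your usual settings. Collect an EM volume there, at least 40–50 µm per side.
3. Align the datasets on vessel branch points, identify the same axons, and verify your tracings.
4. Determine what proportion of beads have synapses (p) and what proportion of all presynaptic sites, shafts included, you detected (s).
5. Multiply raw density by p / s. Include the uncertainty of both proportions and resample your five animals.

Labs disagree on how faithfully beads mark synapses, and whether biology or procedure is responsible is untested. That is why you should check your projection instead of adopting a standard factor. If EM is out of reach, publish the raw density beside a labelled sensitivity range, listing the values assumed for p and s.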